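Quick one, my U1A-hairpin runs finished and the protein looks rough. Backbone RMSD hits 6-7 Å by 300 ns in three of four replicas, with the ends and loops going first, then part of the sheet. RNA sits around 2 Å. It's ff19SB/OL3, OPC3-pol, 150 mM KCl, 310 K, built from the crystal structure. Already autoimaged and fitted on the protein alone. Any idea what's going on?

My best bet is the water model. ff19SB is meant to be used with OPC, and OPC3-pol is a different, polarizable model that can disorganize the protein in ff19SB/OL3 complexes, starting at termini and long loops. U1A should stay folded at 310 K, and fraying that spreads into the sheet in three replicas suggests protein-water interactions are winning, though that mechanism is uncertain. I'd rebuild in fixed-charge water.

These are the causes worth considering, likeliest first:

1. The water is destabilizing the protein. Start again from the crystal coordinates with leaprc.water.opc, OPCBOX and matching ion parameters, keeping everything else the same.

2. The build has a flaw. Check for missing side chains, chain breaks, wrong histidine states and a truncated C-terminal helix (roughly residues 90-98), which packs against the domain. If you used 1URN, it carries Y31H and Q36R, although those shouldn't unfold it.

3. The equilibration or integration is too harsh. Use 2 fs with SHAKE and no mass repartitioning for now, and release solute restraints from about 10 kcal/mol/Å² over 2-5 ns. Suspect this if the damage starts as soon as the restraints come off.

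Before rerunning, calculate RMSD for roughly residues 10-88, along with DSSP and native contacts. Mobile termini can inflate the total considerably, but lost hydrogen bonds between strands mean real unfolding.

Then run four OPC replicas for at least 300 ns, since one survivor would prove little. A core that stays around 1-2 Å implicates the water setup. If it still fails, particularly at the same spot each time, inspect the build there and run the protein alone to see whether the complex matters. If the build is clean, fall back on ff14SB/OL3 with SPC/E and Joung-Cheatham ions, which has a long record for protein-RNA complexes. Compare against that setup even if the fold holds, because OPC can disrupt a protein-RNA interface over microseconds, although U1A may be unaffected.

Throughout the new runs, also track the stacking of Tyr13 and Phe56 on the loop bases, because a low RNA RMSD can hide a failing interface. I wouldn't use the current set for binding analysis, including the surviving replica.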